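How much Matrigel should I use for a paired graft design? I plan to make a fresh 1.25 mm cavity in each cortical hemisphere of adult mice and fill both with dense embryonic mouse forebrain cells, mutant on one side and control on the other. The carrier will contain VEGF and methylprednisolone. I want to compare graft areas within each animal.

**Best answer:** Start both sides at 1 part Matrigel to 4 parts medium. A firmer gel sounds safer, but in small, fresh cavities like these, 1:2 and 1:3 often leave gaps and give less consistent sizes, and pairing won't cancel uneven filling. Grafts are also larger at 1:4 than at 1:3 or 1:5. Whether softness or smoother delivery explains the better fill is unsettled. Labs differ in their results, so first try 1:4 beside your usual mix, scoring area, spread and gaps blind at two weeks. Keep 1:4 unless yours does equally well or better.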